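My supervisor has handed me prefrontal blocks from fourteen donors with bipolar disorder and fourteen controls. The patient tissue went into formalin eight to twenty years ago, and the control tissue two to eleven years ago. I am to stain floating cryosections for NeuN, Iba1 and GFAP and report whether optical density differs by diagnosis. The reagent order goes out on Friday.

My patients have been fixed longer, which alone could lower NeuN, Iba1 and Nissl and perhaps lift GFAP. Above all, I need a NeuN antibody proven in tissue this old, and being monoclonal is no proof. Abcam ab177487 can stop working by year five, so I will order ab104224, which can last to twenty. Because labs report differing outcomes, I will check it at 1:5,000 on my two-year and twenty-year blocks. Then I will model fixation years for each marker and see whether any difference survives among donors fixed for eight to eleven years.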